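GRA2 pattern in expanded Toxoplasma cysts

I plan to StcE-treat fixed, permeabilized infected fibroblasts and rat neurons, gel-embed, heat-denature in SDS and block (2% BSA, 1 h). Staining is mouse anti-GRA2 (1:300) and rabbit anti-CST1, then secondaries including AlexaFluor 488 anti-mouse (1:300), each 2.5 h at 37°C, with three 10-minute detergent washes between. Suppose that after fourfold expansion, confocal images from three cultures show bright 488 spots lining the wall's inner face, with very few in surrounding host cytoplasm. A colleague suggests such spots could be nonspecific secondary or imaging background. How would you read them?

I picture what GRA2 goes through. It is secreted into the vacuole and associates with membranous tubules and material at the cyst periphery, so the wall's inner face is a sensible place to find it. It is fixed before StcE arrives, and StcE cuts mucin domains, loosening the wall for expansion. By the time SDS unfolds it, GRA2 is anchored to the gel. It has little opportunity to migrate and assemble a new lining during the warm incubations.

Next I follow the secondary antibody. It enters a porous, blocked gel and meets host and cyst material alike. Three short washes could leave some behind, but stray aggregates and detector noise should also appear over host cytoplasm. To explain bright spots along one face of the wall in three cultures, background would need a strong preference for that surface. The nearly empty cytoplasm argues against general stickiness, and denaturation and expansion make physical trapping less likely.

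Could it instead recognise the rabbit antibody, or could the CST1 channel bleed through? Either would reproduce the CST1 pattern across the wall, which fits poorly with discrete spots on its inner face. Omitting anti-GRA2 while keeping the other antibodies would check this directly, and I would expect the spots to disappear.

I would read the spots as real GRA2 staining concentrated along the inner face of the cyst wall, with nonspecific secondary or imaging background unlikely. I would describe them as GRA2-positive puncta, without assuming that each is a separate vesicle or tubule.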